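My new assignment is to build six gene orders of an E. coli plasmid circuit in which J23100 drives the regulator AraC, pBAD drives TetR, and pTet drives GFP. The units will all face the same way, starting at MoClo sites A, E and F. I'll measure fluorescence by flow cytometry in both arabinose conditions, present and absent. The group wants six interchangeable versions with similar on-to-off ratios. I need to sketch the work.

Shuffling the units also shuffles the four-base scars ahead of the promoters, so I can't assume their strengths will hold. Shifts can exceed tenfold. J23100 does worst after E and pBAD after F, while pTet hardly notices. Polymerase contact may explain this, but cryptic binding sites or DNA structure could too. The remedy is the same either way: spacers chosen by screening. Ones that merely look neutral can leave the circuit unreliable.

First I'll set fluorescent reporter targets: a working construct's level for J23100, and tenfold induction for the regulated promoters.

Next I'll pick screening scars, using E for J23100, F for pBAD and A for pTet. Using the worst scar is workable, although it hasn't been shown to be better.

To make each library, I'll run inverse PCR with two phosphorylated primers, each carrying 18 degenerate bases at its 5' end. Blunt ligation then leaves 36 random bases between scar and promoter.

The screen is the part I mustn't skimp on. I'll run about two 96-well plates of clones per promoter through the cytometer, reading pBAD and pTet both induced and uninduced with their regulators present.

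I'll retest and sequence the matches, then store each spacer and promoter as one part. Whether every match insulates equally well is unsettled, so I'll keep backups. If we later use a promoter twice, each copy gets a different spacer to avoid encouraging recombination.

All three promoters get insulated, because even the pTet spacer improves circuit performance.

Finally, I'll build and measure all six orders. I expect consistent function, with induction ratios typically within twofold of their average. I could compare reporters in the original and intended positions to see whether any move is tolerable, but with every promoter moving and levels mattering, I'm ordering the library primers now.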